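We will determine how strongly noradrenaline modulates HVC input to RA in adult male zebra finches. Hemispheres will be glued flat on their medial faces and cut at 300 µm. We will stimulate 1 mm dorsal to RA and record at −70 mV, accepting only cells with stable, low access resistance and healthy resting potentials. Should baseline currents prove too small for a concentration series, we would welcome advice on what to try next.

Small currents usually raise doubts about recording quality, but your acceptance criteria already address that.

My concern is that the signal must travel a distance more than three times the thickness of the tissue carrying it. Any long structure lying askew in a thin section soon meets a cut surface, even if its origin and destination both fall within the section. A straight fiber misaligned by 26° crosses the whole of a 300 µm slice in about 600 µm.

HVC and RA lie at similar distances from the midline, but the axons between them probably do not keep to that plane. Many could be interrupted between your electrode and the cell. You would then be testing noradrenaline on a remnant of the pathway, where a modest effect could disappear into the noise, and a stronger stimulus would not recover the missing fibers.

I would make the cutting plane your first fallback, because an oblique cut can preserve connections that a straight parasagittal one loses. Glue the medial face to a ramp of about 26°, dorsal edge downhill, and choose the slice with the most RA and incoming fibers. Support for that exact angle is thin, so cut one hemisphere flat and the other tilted in a few pilot birds. Compare maximal evoked currents, accepting a maximum only when tripling the stimulus adds nothing. Larger maxima with similar single-fiber currents would indicate more surviving inputs. If there is no gain, check the direction of the slope and try neighboring angles before fixing one geometry for the drug series.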